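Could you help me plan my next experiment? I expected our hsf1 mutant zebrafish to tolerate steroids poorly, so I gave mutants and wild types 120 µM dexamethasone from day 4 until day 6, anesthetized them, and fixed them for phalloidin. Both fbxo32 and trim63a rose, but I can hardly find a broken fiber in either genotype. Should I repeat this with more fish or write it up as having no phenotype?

Steroid-weakened fibers can stay attached and look normal, possibly because larvae swim too little to tear them. More fish won't solve that. Repeat the dosing, then let them swim unanesthetized in 39 °C medium for one hour immediately before anesthesia and fixation. Run vehicle and 28.5 °C controls for each genotype, confirm similar swimming, and count detached fibers on coded slides. Evidence for these settings is thin, so pilot them, aiming for mild damage in dosed wild types and almost none with vehicle. You can then compare the genotypes' susceptibility to detachment under heat.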